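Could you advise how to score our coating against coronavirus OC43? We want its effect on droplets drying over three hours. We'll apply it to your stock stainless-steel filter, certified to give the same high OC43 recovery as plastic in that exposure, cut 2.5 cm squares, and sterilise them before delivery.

Contamination of our cell cultures would be the common worry, but sterilising takes care of it. Measuring from an underlying material also raises the possibility that the reference shares the treatment's effect and cancels it. In engineered malaria parasites, for example, an already impaired control can make depleting a transport protein look harmless. Steel filter can likewise conceal a coating by removing about 4.5 log of OC43 beyond normal decay, but that is during a day of wet contact.

Your droplets will dry, and in that exposure this stock behaves like plastic, so there is no steel effect to subtract. Send three coated and three bare squares. We'll apply 75 µL, leave them uncovered in the cabinet until dry, and report bare minus coated log titre as the coating's activity.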